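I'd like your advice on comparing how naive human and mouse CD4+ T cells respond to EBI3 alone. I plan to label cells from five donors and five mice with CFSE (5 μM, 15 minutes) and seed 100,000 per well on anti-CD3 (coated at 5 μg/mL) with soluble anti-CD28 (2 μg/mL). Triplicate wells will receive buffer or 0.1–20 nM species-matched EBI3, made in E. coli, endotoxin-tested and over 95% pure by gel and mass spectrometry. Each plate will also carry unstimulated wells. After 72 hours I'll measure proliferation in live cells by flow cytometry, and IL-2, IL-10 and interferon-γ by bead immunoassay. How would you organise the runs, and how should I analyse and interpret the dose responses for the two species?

Let's first ask whether anything else could pass for EBI3. Traces of IL-27 or IL-35 could matter, since IL-27 acts far below our top dose. But E. coli makes neither p28 nor p35, so the preparation has no realistic source of them. Endotoxin is more plausible, although low tested levels should do little to well-purified naive T cells.

Could strong stimulation hide an effect? It might compress an increase in the percentage divided, but division number and cytokines should still leave us room to see one.

So we can proceed as planned. We run five sessions, each pairing one donor with one mouse, using the same protein lots and checking naive purity. Each individual gets the whole dose series on one plate, say 0.1, 0.3, 1, 3, 10 and 20 nM, with matched buffer and unstimulated wells. At 72 hours we collect supernatants, then record viability, live counts, and division and proliferation indices.

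We average triplicates, leaving five individuals per species, and express responses as log ratios to each individual's stimulated buffer control. We fit dose, species and their interaction, with individual as a random effect, estimating an EC50 only if the curve plateaus. We read cytokines alongside cell counts, remembering that IL-2 reflects consumption too and that naive cells may make barely detectable IL-10. A graded change with preserved viability supports an effect of added EBI3. Different curves indicate a species difference under these conditions, given the different antibodies and proteins, while flat curves mean no detectable effect of these preparations up to 20 nM.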